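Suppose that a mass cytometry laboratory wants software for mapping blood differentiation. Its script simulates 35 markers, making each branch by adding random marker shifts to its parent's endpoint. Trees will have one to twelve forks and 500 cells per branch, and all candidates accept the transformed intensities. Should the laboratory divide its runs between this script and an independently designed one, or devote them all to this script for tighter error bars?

Software written for sequencing counts might be thought unsuitable, but every candidate accepts these intensities.

The weaker point is that each addition knows only its immediate predecessor. Such a construction records a family tree without guaranteeing that distant relatives look different, and chance resemblances gain opportunities as it grows.

Here a late branch might drift back towards an earlier marker profile. Software that links the two would lose marks, and the laboratory could discard a program well suited to cleanly diverging lineages. For this script that is only a suspicion, which extra runs alone cannot settle.

Dividing the runs is better. The known example is Splatter's paths mode for RNA data, where shortcuts between non-adjacent segments accumulate with branching and penalize methods very unequally. To look for them here, calculate the proportion of nearest-neighbour edges between branches sharing no fork, in the full marker space and in each embedding. The index is unvalidated, but overlap in every representation would implicate the script. Plot it against fork count, and confine the main comparison to levels where it stays low. Screen the second generator likewise, and accept only an advantage that appears in both.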